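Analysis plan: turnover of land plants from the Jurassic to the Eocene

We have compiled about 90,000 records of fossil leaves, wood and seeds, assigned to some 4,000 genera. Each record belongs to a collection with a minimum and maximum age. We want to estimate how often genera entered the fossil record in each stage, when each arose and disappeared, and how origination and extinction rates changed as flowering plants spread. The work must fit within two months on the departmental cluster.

We will run PyRate's Gibbs sampler without -mG, the option for Gamma-distributed preservation differences among lineages, and accept no run until we have compared it with the others. Gibbs sampling is needed because the default Metropolis-Hastings sampler is too slow for so many genera. Combined with -mG, however, it can converge falsely, so that replicates each look stable while giving very different preservation rates. Without that option, the two samplers should give almost identical estimates.

The problem is known from some large marine datasets, and its frequency in plants is unknown. Its size and direction are also unsettled, which rules out a later correction.

1. We will add records from before the Jurassic and after the Eocene to limit edge effects, then generate ten age-randomised replicates. Within each, all fossils from a collection will share one drawn age.
2. We will select the preservation model with -PPmodeltest, placing any shifts at stage boundaries. We will set -pP 1.5 0 so that the data inform the prior's rate. This gamma prior does not switch on -mG.
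3. Each replicate will run for 10 million iterations with 10% burn-in, and will be extended until every effective sample size exceeds 200.
4. Before pooling, we will overlay the ten preservation curves stage by stage. Large gaps will count as suspected nonconvergence. Independent chains on identical ages will show whether the sampler or the dating is responsible.
5. We will analyse the conifers alone with both samplers and check that rates and times follow the one-to-one line.
6. Because Gibbs sampling coarsens diversification rates, we will export each replicate's mean origination and extinction times with -ginput. LiteRate runs will start at 200 million iterations and be pooled, after burn-in, once converged.

Our report will state that preservation differences among lineages were ignored, and that sampler agreement does not prove them harmless. Where a conclusion depends on them, we will try -mG under Metropolis-Hastings on smaller groups.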